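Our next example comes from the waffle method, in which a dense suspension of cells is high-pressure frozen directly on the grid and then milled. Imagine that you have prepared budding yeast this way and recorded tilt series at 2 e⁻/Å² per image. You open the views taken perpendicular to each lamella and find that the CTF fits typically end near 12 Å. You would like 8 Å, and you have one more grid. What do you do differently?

You mill it thinner. Many of you wanted to quadruple the dose, and that would raise your confidence score, but the fit would end in roughly the same place. However you froze it, a lamella spans a range of defocus, and that probably erases the outer rings as it gets thicker. So measure thickness in the tomograms you already have, plot those fitted resolutions against it, and aim for the thickness that points to 8 Å. Then check that the new fits really extend, because your plot shows only a correlation.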